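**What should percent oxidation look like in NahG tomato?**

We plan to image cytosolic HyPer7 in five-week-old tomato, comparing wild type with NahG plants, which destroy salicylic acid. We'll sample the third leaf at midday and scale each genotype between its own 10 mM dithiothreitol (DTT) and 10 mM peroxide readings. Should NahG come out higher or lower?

**Best answer**

Your zero is a living response, measured in the very plants you expect to differ. When a reference moves with the condition under study, its movement gets reported as your effect. In mice, an unfamiliar injection can increase water drinking, probably through stress, so sucrose's share of intake falls although sucrose drinking barely changes.

Your DTT reading is the water. If it rises in NahG, that genotype will look too reduced, even below zero, whatever its real state.

DTT can oxidise HyPer7 in salicylic-acid-depleted *Nicotiana benthamiana*, probably by provoking peroxide production. In tomato that's only a suspicion, so compare DTT with mock infiltration at three minutes in both genotypes. Reject it wherever the ratio fails to fall. Instead, express cytosolic ascorbate peroxidase, without DTT, and verify that it lowers the ratio against an enzyme-free control. Failing that, use wild-type endpoints throughout, provided the maxima are similar, and label the scale wild-type-referenced.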